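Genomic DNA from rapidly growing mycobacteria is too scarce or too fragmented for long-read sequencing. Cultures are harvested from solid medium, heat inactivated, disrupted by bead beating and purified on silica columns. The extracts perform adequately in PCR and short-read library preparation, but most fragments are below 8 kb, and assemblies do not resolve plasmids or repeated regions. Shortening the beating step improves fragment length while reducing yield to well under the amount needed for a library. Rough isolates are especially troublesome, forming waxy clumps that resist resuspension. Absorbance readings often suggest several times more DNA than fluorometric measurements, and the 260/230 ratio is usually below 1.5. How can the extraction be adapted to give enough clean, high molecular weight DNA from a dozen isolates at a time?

I would replace bead beating and silica columns with enzymatic lysis, organic extraction and precipitation. Beads and columns both shear DNA, while your absorbance results suggest RNA and salt or polysaccharide carryover.

1. Harvest young growth, about 100 mg wet weight per isolate. Disperse rough clumps with a disposable pestle or a brief vortex with 3 mm glass beads in buffer containing 0.05% Tween 80, then wash in TE.
2. Use your mildest validated inactivation, commonly 80 °C for 20 to 30 minutes. Boiling damages DNA.
3. For waxy isolates, extract the pellet briefly with 2:1 chloroform:methanol in a fume hood, then remove all solvent and wash. This improves enzyme access.
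4. Incubate in 400 µL TE with 10 mg/mL lysozyme and 100 µg/mL RNase A at 37 °C overnight.
5. Add SDS to 1% and proteinase K to 0.5 mg/mL, and incubate at 56 °C for one to two hours.
6. Add NaCl to at least 0.7 M, then CTAB to about 1%, and hold at 65 °C for 10 minutes to remove polysaccharides.
7. Extract with phenol:chloroform:isoamyl alcohol, then chloroform, mixing by inversion and using wide-bore tips.
8. Precipitate with 0.7 volumes of isopropanol, wash twice with 70% ethanol, and dissolve overnight in 10 mM Tris, pH 8, without overdrying.

Twelve isolates fit comfortably into two days, but try one smooth and one rough isolate first. Quantify by fluorometry, aiming for at least 1 µg, a 260/230 near 2 and most fragments above 20 kb.

If yield stays low, use log-phase 7H9 cultures with Tween, adding 1% glycine for the last few hours to weaken the wall. Alternatively, follow the lysozyme with 10 to 15 seconds of beating and pool replicate tubes. A magnetic bead cleanup rescues dirty extracts. Go easy on size selection, which can remove small plasmids, and keep your short reads for recovering them.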